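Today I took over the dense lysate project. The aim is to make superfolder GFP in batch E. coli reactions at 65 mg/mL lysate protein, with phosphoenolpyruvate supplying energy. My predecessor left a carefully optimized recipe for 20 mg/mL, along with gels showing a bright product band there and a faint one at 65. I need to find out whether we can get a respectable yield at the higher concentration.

That recipe was optimized for the wrong lysate concentration. Denser lysate wants more NTPs, and a magnesium sweep alone probably won't compensate. I'll try single, double and triple NTPs at both concentrations, with single meaning 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. If triple is still improving things, I'll go higher, then retune magnesium. Inhibition at 20 mg/mL shouldn't put me off, since the same dose may recover much of the loss at 65. These doses are only starting points, so I'll repeat another day.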